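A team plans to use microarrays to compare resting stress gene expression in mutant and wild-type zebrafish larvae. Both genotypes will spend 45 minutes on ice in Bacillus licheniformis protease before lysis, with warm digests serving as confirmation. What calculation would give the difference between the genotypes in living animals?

The cells spend 45 minutes alive in protease, and larvae transcribe heat shock genes even during cold digestion. Each signal equals native expression plus any preparation effect. Subtracting genotypes gives:

Measured difference = native difference + difference in preparation effects.

Warm digests may share that last term, so they cannot exclude it. Estimate it by subtracting the genotype difference in replicated, immediately homogenized larvae from the measured difference.

I expect cold digestion to induce these genes, though intact-level abundance and labeling in a working 4-thiouridine assay of new RNA would persuade me otherwise. Base the genotype comparison on the homogenates.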